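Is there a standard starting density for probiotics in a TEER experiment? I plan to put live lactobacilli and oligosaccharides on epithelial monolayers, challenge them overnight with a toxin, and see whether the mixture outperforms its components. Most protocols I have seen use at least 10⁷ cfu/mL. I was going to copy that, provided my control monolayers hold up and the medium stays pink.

Try about 10⁵ cfu/mL. The bacteria multiply overnight, and synergy seen at low inocula can disappear above 10⁷. That number is thinly supported, so run tenfold dilutions spanning 10³–10⁸, with and without oligosaccharides, plus oligosaccharides alone, all with toxin. Score each treatment by how much baseline-normalized TEER it saves relative to toxin alone. Keep the density where the mixture most outperforms its components' summed scores.

Both of your checks could mislead you. Overdosed monolayers can hold up until challenged, and protective cultures can turn the medium yellow, at around pH 5.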